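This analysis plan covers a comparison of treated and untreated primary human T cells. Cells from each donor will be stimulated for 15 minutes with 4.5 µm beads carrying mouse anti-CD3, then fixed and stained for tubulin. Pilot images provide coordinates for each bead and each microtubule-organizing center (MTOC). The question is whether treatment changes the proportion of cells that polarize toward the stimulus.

Bead location will be established before any distance is interpreted. Primary T cells, like Jurkat cells, can engulf beads, and an internal bead may lie near the MTOC without a surface synapse. Scoring all conjugates could thus confuse altered uptake with altered polarization.

After fixation and before permeabilization, we will apply fluorescent anti-mouse IgG, leaving enclosed beads unlabeled. Phalloidin z-stacks will reveal deep wrapping, and tubulin will be detected with a rabbit antibody. Because uptake reports vary and the resulting bias is unmeasured, we will report the engulfed or deeply wrapped fraction by donor and condition.

If uptake is rare, only confirmed surface contacts will be scored. Polarization will mean an MTOC less than 4 µm from the bead's center, and proportions will be compared within donors.

If uptake is common in either condition, exclusions could leave an unrepresentative sample. We will instead stimulate both groups on flat antibody-coated glass, requiring a centered MTOC at that surface in xz and yz views.

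Unchecked pilot data will be described as proximity, possibly explained by engulfment.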